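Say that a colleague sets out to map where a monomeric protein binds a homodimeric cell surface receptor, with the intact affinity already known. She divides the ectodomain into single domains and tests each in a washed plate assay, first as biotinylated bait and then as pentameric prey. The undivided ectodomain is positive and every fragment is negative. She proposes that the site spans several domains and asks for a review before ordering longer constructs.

The screen is a reasonable start, but her conclusion goes beyond it. An isolated domain of a homodimeric receptor can go undetected in both plate orientations and yet bind with close to the ectodomain's affinity when immobilised for surface plasmon resonance (SPR). The most useful change is to run her negative fragments by SPR before ordering anything.

1. She should equilibrate a streptavidin chip in HBS-EP at 37°C and capture about 150 response units of biotinylated tag-only protein as the reference.
2. Each biotinylated fragment, and the intact ectodomain, goes in a separate flow cell. For approximately equal molar loading, target capture = reference capture × construct mass / reference mass. Having all of them on the surface keeps the comparison in one orientation.
3. The partner should be gel-filtered just before use, since aggregates distort affinity measurements.
4. She should inject it at 20 µl/min, covering roughly 0.1 to 10 times the intact dissociation constant, KD, and let each response level off.
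5. The surface needs regenerating between cycles. Duplicate injections should superimpose, and a pulse of 2 M NaCl is a first condition to try against that test.
6. She should subtract the reference and fit the plateaus to R = Rmax × C / (KD + C), where C is partner concentration and Rmax is the saturating response.

If even the intact ectodomain fails, the assay needs fixing. If it binds and the fragments do not, she should increase fragment density and assess folding, and after that try adjacent pairs or forced dimers. Without access to SPR, her report should say "binding not detected in the plate assay" and leave every domain in contention.

If a fragment binds saturably with near-intact affinity, she should place the main site in it, regardless of its blank wells.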